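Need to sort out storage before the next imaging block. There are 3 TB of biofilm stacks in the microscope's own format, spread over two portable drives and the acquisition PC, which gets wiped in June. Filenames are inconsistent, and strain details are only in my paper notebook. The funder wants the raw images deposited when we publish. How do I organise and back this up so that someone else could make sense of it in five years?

Copy everything, untouched, onto backed-up institutional storage this week, then describe it with one spreadsheet. Ask IT for about 6 TB to cover the next block, and do the acquisition PC first.

1. Copy each source into its own folder and verify it with checksums, using a tool such as rclone or TeraCopy. Checksums also reveal true duplicates, whatever their names.

2. Keep three copies, with one off site. The server, its off-site backup and an unplugged external drive will do. Make the raw data read-only, and remember that syncing alone also copies your deletions.

3. Keep the native files, since they hold the acquisition metadata. Check that examples open in Fiji through Bio-Formats with the right voxel size, and export OME-TIFF copies when you need an open format.

4. Organise by experiment, with separate raw, processed and analysis folders. Leave old filenames alone, because renaming can break multi-file datasets. Name new ones consistently, such as 20250314_exp012_strain07_ch03_pos05.

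5. Give the spreadsheet one row per stack, recording path, date, strain, medium, flow rate, temperature, biofilm age, stain, replicate, notebook page and any reason for exclusion. Keep genotypes and sources in a second sheet, and save both as CSV. The REMBI guidelines are a good checklist.

6. Scan the notebook now and store it with the data. Timestamps inside the files will help you match stacks to entries. Mark uncertain matches as uncertain.

7. Write a plain text README explaining the layout, columns, protocol, software versions and whom to contact.

For deposition I'd use the BioImage Archive, which is free, takes large datasets and can hold them privately until publication. Your institutional repository is a good alternative if it accepts terabytes, while Zenodo suits code and small subsets.

If time is short, finish the verified copies and notebook scan first, then catalogue the experiments you'll publish. Before June, restore one experiment from backup and ask a colleague to identify a stack using only your documentation.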